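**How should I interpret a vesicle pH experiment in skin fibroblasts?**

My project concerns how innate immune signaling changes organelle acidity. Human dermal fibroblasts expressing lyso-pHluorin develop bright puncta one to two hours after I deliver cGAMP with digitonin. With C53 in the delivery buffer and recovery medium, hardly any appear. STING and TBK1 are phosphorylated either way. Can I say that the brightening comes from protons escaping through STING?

**Best answer:** Dark vesicles can arise in two ways. STING may reach them and have its pore blocked, or it may never arrive. C53 supplied with cGAMP can cause the second outcome by holding STING in pre-Golgi puncta. Both STING and TBK1 still become phosphorylated in that state, so your blots cannot distinguish the explanations. Experience with this differs among groups, which makes it worth staining your co-treated cells.

To separate the two, let transport begin before you inhibit. Deliver cGAMP in digitonin buffer for 5–10 minutes, and return the cells to medium without C53. Fix a series at half-hour intervals through two hours, and measure the share of each cell's STING signal that overlaps GM130. In fibroblasts, expect a maximum between 30 and 60 minutes.

In the reporter experiment, introduce C53 at that maximum and keep it present. Check parallel coverslips by confocal microscopy for Golgi arrival and departure. If STING reaches vesicles and they still stay dark, you have pharmacological support for proton escape through its channel.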